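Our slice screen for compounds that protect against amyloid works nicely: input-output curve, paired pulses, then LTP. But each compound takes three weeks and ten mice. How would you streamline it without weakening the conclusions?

The biggest saving is to screen in two stages, reserving the full study for hits. First test each compound at one well-justified concentration in three or four mice, comparing amyloid alone with amyloid plus compound in slices from the same animal. Include a vehicle slice daily to confirm that the amyloid worked. Set a lenient threshold beforehand, such as recovering a third of the deficit, so that you lose few real effects.

Run two or three compounds against those shared controls, blinded and rotated across rigs and time since slicing. Both hemispheres should supply enough slices, so recording time becomes the limit. Preincubating in small oxygenated chambers frees the rig, once you've confirmed that it gives the same deficit. If you can buy equipment, recording two to four slices in parallel saves the most time.

In the first stage, shorten the input-output curve to what sets the stimulus and use one paired-pulse interval, 50 ms. Keep the 20 minute baseline and the full hour after induction, because your conclusions rest on them.

Confirm hits in fresh mice with the complete protocol and a compound-only group, which separates protection from general LTP enhancement. Size that study from your existing between-mouse variance, and keep the screening data out of it. If most compounds turn out to be hits, skip the first stage and just share controls.

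Don't take an unchanged paired-pulse ratio to mean that release is unaffected, since amyloid may mask an increase by desensitizing AMPA receptors. That mechanism is uncertain and may not hold in your slices, so if you need to say whether a hit acts on release, check with FM1-43 imaging.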